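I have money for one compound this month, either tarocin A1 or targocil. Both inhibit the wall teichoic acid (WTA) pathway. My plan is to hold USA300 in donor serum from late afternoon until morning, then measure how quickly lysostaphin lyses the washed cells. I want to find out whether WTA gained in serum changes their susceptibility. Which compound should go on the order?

The step that matters most is preventing the rise under my actual assay conditions, and that means ordering tarocin A1. USA300 held in human serum for 16 hours at 37 °C does not multiply, yet reaches about twice the WTA of exponential broth cells. Tarocin A1 at 64 µg/ml prevents this completely. Targocil at 128 µg/ml leaves D-alanylated WTA above the broth level, so unchanged lysis with it could fool me into dropping a real cause.

The reason for that shortfall is unknown. Tarocin A1 acts on the first enzyme, TarO, and targocil on export, but chemistry, potency or access to the target could also account for the difference.

I'll save some exponential broth cells as my starting reference and divide the rest between serum with solvent and serum with 64 µg/ml tarocin A1. The drug stays in for the full 16 hours. I'll take viable counts at both ends and split each final culture between lysis and polymer measurements.

Next I'll extract WTA from equal cell numbers of all three samples, run a 20% native polyacrylamide gel, and stain it with 1 mg/ml alcian blue. I'll assay D-alanine enzymatically in the same extracts.

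If serum alone shows no increase, I have nothing to block. Otherwise, the fraction of the rise remaining is (inhibitor − broth)/(serum − broth). I need a value near zero with no fall in viable counts. If WTA stays high, I'll hold off on interpreting lysis and try tunicamycin at 128 µg/ml, the other established option, with the same check.

With a confirmed block, unchanged lysis argues against a role for the added WTA, although the polymer the cells started with may still matter. I'm ordering tarocin A1 and booking the gel tank for the same week.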